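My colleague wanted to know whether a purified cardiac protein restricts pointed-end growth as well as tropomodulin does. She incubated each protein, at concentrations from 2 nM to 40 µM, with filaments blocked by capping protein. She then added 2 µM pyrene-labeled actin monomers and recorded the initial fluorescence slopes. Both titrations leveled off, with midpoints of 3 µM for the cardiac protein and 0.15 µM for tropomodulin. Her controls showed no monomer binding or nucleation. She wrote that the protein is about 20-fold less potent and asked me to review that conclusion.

The detail that matters is the 2 µM monomeric actin. That is well above the pointed-end critical concentration of about 0.6 µM, and the barbed ends were blocked, so her slopes report pointed-end growth.

A micromolar midpoint deserves suspicion when it comes from shrinking filaments and is then used to judge inhibition of growth. Some cappers obstruct incoming subunits at far lower concentrations than they need to retain terminal ones. She made no such transfer between activities, because she measured growth directly. Her range also brackets both midpoints, and her controls address sequestration and the creation of new ends.

The ordinary analysis therefore applies. Divide each slope by the slope without added pointed-end protein and fit r = 1 − A·c/(K + c), where r is relative rate, c is concentration, A is maximal fractional inhibition, and K is the midpoint. The ratio of midpoints is 3/0.15, or 20. I would approve her conclusion about growth and have her report both values as apparent dissociation constants.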